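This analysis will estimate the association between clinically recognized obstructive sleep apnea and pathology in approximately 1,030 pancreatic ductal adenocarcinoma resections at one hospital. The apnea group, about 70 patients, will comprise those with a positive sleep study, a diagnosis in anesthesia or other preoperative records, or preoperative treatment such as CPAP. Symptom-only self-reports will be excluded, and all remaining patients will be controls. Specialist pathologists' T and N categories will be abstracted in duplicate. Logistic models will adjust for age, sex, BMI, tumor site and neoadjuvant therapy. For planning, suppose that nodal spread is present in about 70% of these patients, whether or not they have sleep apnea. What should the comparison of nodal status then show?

The control group will contain patients with unrecognized sleep apnea, because the condition is often undiagnosed and controls are not screened. Such misclassification would tend to dilute a true association. Under the planning assumption, however, there is no association to dilute. Patients with and without apnea both have a 70% risk of nodal spread, so moving some from one group to the other leaves both proportions unchanged. Creating a difference would require recognition of apnea to be linked to nodal status, and the diagnosis is recorded before the resection specimen is examined.

We therefore expect similar proportions with positive nodes: about 49 of 70 apnea patients and 672 of 960 controls. The crude odds ratio should be near 1, and the assumption gives no reason to expect adjustment to move it materially. The test should be nonsignificant, apart from the usual 5% chance of a false positive.

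Precision will be set mainly by the smaller group. The 95% confidence interval should extend roughly 11 percentage points either side of the observed difference, or from about 0.6 to 1.7 around an odds ratio of 1, widening slightly after adjustment.

This result will be reported as no evidence of an association between clinically recognized sleep apnea and nodal spread among resected patients. It would argue against a large association, such as a doubling of the odds, while remaining compatible with a modest one.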